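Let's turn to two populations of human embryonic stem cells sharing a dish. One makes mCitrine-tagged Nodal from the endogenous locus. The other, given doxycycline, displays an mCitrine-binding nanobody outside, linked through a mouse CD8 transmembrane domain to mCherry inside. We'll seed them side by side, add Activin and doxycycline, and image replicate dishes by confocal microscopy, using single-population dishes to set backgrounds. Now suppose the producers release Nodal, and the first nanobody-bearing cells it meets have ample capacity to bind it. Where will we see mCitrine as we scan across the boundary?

Let's draw producers on the left and trap cells on the right. Activin drives Nodal expression, and doxycycline puts the nanobody on the trap cells, which we recognise by mCherry. Those cells can make their own Nodal, but it is untagged, so it neither glows nor occupies the nanobody. Tagged Nodal moving right meets a surface with tight binding and spare capacity, so it should be caught almost immediately.

Could we get a bright border just because a trap cell touches a fluorescent neighbour? The nanobody faces outward and cannot reach mCitrine through that neighbour's intact membrane. Dying cells could spill some, but rivalling continuous secretion would take substantial death, which we would notice as debris and patchy labelling. Optical blur extends roughly a micron or less sideways, so it could not outline a trap cell's other surfaces or fill its vesicles. Since our producers are releasing Nodal, capture is much the likelier source.

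Next we ask whether our backgrounds really subtract out. Trap-only dishes given the same Activin and doxycycline, and imaged at the same settings, reproduce the autofluorescence and mCherry bleed-through. What doesn't cancel is that the nanobody concentrates the ligand, retains it while the fluorophore matures and may alter its brightness. That prevents us from reading intensity as free Nodal concentration, but it doesn't move the site of capture.

Scanning from left to right, we should therefore see modest mCitrine in and around the producers, then a bright, narrow band on the first row of trap cells. It will overlap membrane mCherry, probably most strongly on the side facing the producers, with perhaps some internalised puncta. Beyond roughly one cell width, mCitrine should drop sharply to background even though mCherry continues, because the first row has intercepted the ligand.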